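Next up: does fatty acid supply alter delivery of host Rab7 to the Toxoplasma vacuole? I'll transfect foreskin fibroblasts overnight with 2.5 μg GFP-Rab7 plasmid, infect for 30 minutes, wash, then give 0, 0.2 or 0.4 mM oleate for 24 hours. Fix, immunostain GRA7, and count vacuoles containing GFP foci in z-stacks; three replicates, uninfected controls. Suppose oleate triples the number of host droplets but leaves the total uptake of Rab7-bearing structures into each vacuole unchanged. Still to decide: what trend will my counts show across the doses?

My readout is the fraction of vacuoles in transfected cells that contain at least one GFP focus, so I need to ask whether oleate could move that fraction while uptake stays constant.

Rab7 marks late endosomes as well as some droplets, and I can't distinguish them by GFP alone. That would matter if I were claiming droplet capture, but I'm measuring Rab7 delivery, for which both count. Tripling host droplets might change the mixture, but the total is unchanged by assumption.

Could extra droplets be mistaken for internal foci? They are roughly 0.5 to 1 µm across, and confocal axial resolution is similar, whereas a 24-hour vacuole holding around four to eight parasites is roughly 10 µm wide and several deep. The ambiguity is mainly at the rim, so scoring foci clearly inside the GRA7 boundary in orthogonal views should keep it small.

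Then there is saturation. With randomly distributed foci, an average of one per vacuole gives about 63% positives, and three gives 95%. A high baseline could hide a real increase, so recording foci per vacuole is worthwhile, but it cannot create a trend from constant uptake.

I therefore expect essentially flat counts, with about the same percentage of GFP-positive vacuoles at 0, 0.2 and 0.4 mM oleate, despite the tripling of host droplets. I would read that as no detectable change in overall Rab7 delivery, leaving open how much of it arrives on droplets.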